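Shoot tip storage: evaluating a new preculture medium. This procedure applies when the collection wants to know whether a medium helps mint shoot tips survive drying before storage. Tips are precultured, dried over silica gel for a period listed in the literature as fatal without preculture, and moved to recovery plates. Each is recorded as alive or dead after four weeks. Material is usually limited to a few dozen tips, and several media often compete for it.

1. Record how many untreated tips support the listed drying time. If all n died, calculate 1 − 0.05^(1/n), the one-sided 95% upper limit on survival. A lone dead tip permits 95% survival. Drying slightly longer verifies nothing.

2. Above all, plan for living controls until many have consistently died in our recent runs. Otherwise, natural tolerance gets credited to the medium. Use 16p(1 − p)/d² + 2/d tips per group, where p is mean survival and d is the difference sought. For 30% versus 80%, about 20 each gives 80% power at two-sided 5% significance.

3. Drop media before reducing replication, and allocate tips randomly. Six per group is the minimum and misses all but very large effects.

4. Dry both groups together and compare them by Fisher's exact test. Log a few green tips beside one dead control as inconclusive, because chance readily produces that pattern.

5. Apply an injury score chosen in advance to both groups, since regrowth can conceal dead tissue.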